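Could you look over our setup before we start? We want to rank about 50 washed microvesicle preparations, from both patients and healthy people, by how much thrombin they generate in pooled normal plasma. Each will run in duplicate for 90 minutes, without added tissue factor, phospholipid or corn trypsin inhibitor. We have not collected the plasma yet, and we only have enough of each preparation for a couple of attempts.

Add one step: neutralise the plasma's tissue factor pathway inhibitor. Despite your omissions, it will suppress weak preparations, leaving unfinished curves that replicate poorly and cannot be ranked reliably. Preincubate all the plasma, calibrator wells included, with inhibitory antibodies against it for 15 minutes at 37°C, titrating from 100 µg/mL. To keep background down, collect that plasma in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M. Evidence is sparse, especially on tubes, so use spare healthy-donor vesicles first to check that curves return to baseline while antibody-treated blanks remain flat.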